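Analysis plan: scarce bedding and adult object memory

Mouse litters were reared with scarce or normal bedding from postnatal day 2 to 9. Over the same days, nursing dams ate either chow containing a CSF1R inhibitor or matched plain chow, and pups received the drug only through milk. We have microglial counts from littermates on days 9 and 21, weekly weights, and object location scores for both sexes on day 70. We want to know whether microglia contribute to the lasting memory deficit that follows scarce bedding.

We will use the standard comparison of rearing by diet, with plain chow as the control.

That comparison can mislead when the control treatment is itself a challenge. In newborns given clodronate liposomes, for example, the controls undergo anesthesia and injection and receive empty liposomes that microglia engulf. Their deficit might require stress plus those insults, so saline and uninjected groups are needed under both rearing conditions. Our pups were dosed through milk, and the controls simply nursed from dams on plain chow. They met no such challenge, and extra injection controls would have nothing to test.

1. Confirm depletion on day 9 under each rearing condition, since scarce bedding could change nursing and therefore dose. Use the day 21 counts to describe recovery.
2. Model object location scores with rearing, diet, sex and their interactions. Include litter as a random effect, because whole litters shared their bedding and diet.
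3. For each diet and sex, calculate the stress effect as the scarce bedding mean minus the normal bedding mean.
4. Subtract the stress effect on plain chow from the stress effect on inhibitor chow, and report this contrast with its 95% confidence interval. Significance on one diet and its absence on the other do not establish a difference.
5. Compare memory and weight between diets in normally reared mice. The gap between rearing groups could close because the drug harms these animals, without any benefit to the stressed ones.

If scarce bedding lowers scores on plain chow, and the inhibitor reduces that deficit by improving the stressed animals' scores, we will report support for microglial involvement. We will note the usual limit that CSF1R inhibitors also affect other macrophages and could affect the dam. The deficit on plain chow will be reported as the effect of rearing itself.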